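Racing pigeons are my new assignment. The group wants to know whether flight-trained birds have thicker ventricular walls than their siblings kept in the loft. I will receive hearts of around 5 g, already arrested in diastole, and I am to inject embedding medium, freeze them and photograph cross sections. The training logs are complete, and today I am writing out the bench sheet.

One beat's worth of medium sounds cautious, yet it can split the right ventricle in the freezer. The likely reason is that the filling swells while the wall is losing its stretch.

My sheet will therefore specify half a predicted stroke volume per ventricle: 0.5 × 0.175 × M^1.05 mL for a heart of M grams. At 5 g, that comes to 0.47 mL. If I overshoot, I will draw the surplus back.

This fraction has only preliminary support, and pigeons need their own check. I will section a few surplus hearts, reducing the fill if the right wall tears and checking for leakage if a chamber collapses. Trained and untrained birds will then share one fraction.

After freezing the hearts aligned on their long axes, I will cut across them and measure intact free walls at the two most apical consecutive levels showing the muscular right atrioventricular valve. Those values will compare the groups, though they need not match dimensions in life.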